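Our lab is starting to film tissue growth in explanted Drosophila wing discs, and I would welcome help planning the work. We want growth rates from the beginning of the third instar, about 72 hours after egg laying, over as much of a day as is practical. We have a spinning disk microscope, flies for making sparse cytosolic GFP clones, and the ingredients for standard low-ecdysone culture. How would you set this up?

Your most important choice is to supplement the medium with adenosine deaminase (ADA). In the standard recipe, young discs may slow down without visible damage, leaving you with falsely low rates. ADA removes extracellular adenosine, which can restrain proliferation.

1. Buffer 47 ml of Grace's medium with 5 mM Bis-Tris at pH 6.6–6.7, and filter it. Add 2.5 ml of fetal bovine serum and 0.5 ml of 100× penicillin-streptomycin.
2. Just before use, add 20-hydroxyecdysone to 20 nM and ADA to 8.3 ng/ml. Omit methoprene, as it is reportedly ineffective here.
3. Pilot ADA against vehicle in siblings, including unimaged discs, and assess late growth and mitoses. The benefit has only been described qualitatively. Do this before trying insulin or accepting any plateau as intrinsic.
4. Induce clones 12 hours before dissection. Mount discs beneath porous polycarbonate on 50 µm spacers, and take stacks with 1 µm steps every ten minutes at 22 °C. Going beyond 12 hours needs its own pilot.
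5. Measure volumes, because the tissue bends and thickens, and plot ln(V₂/V₁)/(t₂ − t₁) for each hour.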